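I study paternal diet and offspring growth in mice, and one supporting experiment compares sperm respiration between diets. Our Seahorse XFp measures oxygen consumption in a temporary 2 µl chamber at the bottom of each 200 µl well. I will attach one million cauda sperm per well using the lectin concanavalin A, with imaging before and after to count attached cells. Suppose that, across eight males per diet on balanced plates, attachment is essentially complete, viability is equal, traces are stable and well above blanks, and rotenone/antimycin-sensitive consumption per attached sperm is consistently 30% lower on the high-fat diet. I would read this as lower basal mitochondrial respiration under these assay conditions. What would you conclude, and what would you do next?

Seahorse measurements were designed around adherent cells, which remain inside the small chamber formed when the probe descends. Swimming sperm could break that assumption, because the chamber holds only 1% of the well and cells outside it go unmeasured. A diet that altered adhesion or swimming could then imitate a change in respiration. Here, however, attachment is essentially complete, is checked before and after, and supplies the denominator, so that explanation fails.

A million sperm in so little liquid might instead run short of oxygen during each reading. Stable traces argue against progressive depletion, and an oxygen ceiling would restrain the faster-respiring group more. That would tend to shrink the gap, so it is a poor explanation for finding one.

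More dead sperm in the high-fat samples would lower consumption per cell, but viability is equal. Background and non-mitochondrial oxygen use are dealt with by signals well above blanks and by taking the rotenone/antimycin-sensitive component. A plate effect or one unusual animal does not fit a consistent difference across eight males per diet on balanced plates.

Tethering by concanavalin A could alter flagellar work or membrane signalling, so freely swimming sperm might respire differently. Both groups receive the same treatment, though, and the proposed reading is already confined to these assay conditions. Likewise, sperm from high-fat males might beat less and demand less ATP. That would be a cause of lower basal respiration and would leave the measurement valid. It would matter for a claim of damaged mitochondria or of a route to offspring growth, neither of which is being made.

None of these alternatives undermines the interpretation, and it can be accepted with good confidence. Cauda sperm from high-fat-fed males have about 30% lower basal mitochondrial respiration under these assay conditions. This supporting experiment needs no further control. The next step is to report the effect and its confidence interval, with the male as the unit of replication, and carry on with the offspring growth study.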